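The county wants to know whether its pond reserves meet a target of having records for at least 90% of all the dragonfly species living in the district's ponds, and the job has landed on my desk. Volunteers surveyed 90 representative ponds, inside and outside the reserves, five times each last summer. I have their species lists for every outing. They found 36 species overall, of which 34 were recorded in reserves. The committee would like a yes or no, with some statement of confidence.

A dragonfly reaches these lists only if it lives at a surveyed pond and somebody notices it. So 34/36 may flatter the reserves. I need 34/N, where N is true richness, and the target fails once N reaches 38. Everything rests on the probability of two or more unseen species.

I'll add all-zero species to a multispecies occupancy model in JAGS and sum the inclusion indicators to get N.

First comes completeness. From a pilot's community distributions of occupancy ψ and detection p, I'll take the mean of [1 − ψ(1 − (1 − p)^5)]^90.

If virtually nothing escaped, I should be ready for the worst R-hat on N, beyond 1.5 and possibly infinite, because that is when indicators mix very slowly. Extra iterations may not rescue it. Worse, chains all started and stuck at 36 would declare the target certainly met. I'll scatter the starting indicators, examine hyperparameter convergence on its own, and compare each chain's N trace and share of draws below 38. If sticking persists, I'll tell the committee that the survey looks nearly complete but the exact probability is unreliable.

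If upwards of 15–20% escaped, convergence should come more readily, but a wide, inflated N could wrongly fail the reserves. I'd call the question unresolved.

For priors, I'll use Beta(0.001, 1) for inclusion and normals with SD about 2.25 for the logit-scale community means, since very wide normals and uniform inclusion encourage huge upper limits. The mixing pattern may differ under other priors or samplers.

Next I'll enlarge the padding until under 1% of draws fall in the top tenth of the span from the smallest sampled N to the ceiling, or else cap N at the known regional pool.

Finally, I'll see whether the verdict survives other priors and covariates, such as shading, since omitted predictors can yield confident underestimates. I'll also inspect the low end of fitted detectability: too many elusive species inflates N, and too few deflates it. Nothing can exclude a group of almost undetectable dragonflies.

If the committee would settle for coverage of recorded species, a fixed-list model would be quicker.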